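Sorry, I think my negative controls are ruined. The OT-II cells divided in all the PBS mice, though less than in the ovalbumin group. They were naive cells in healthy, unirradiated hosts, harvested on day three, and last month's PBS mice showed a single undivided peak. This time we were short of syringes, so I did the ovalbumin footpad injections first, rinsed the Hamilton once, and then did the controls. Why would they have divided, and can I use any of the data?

The likeliest cause is ovalbumin carried over in the Hamilton. One rinse leaves protein in the needle and around the plunger, and a footpad injection delivers that trace straight to the draining node, where it can be enough to drive OT-II division. Naive OT-II cells shouldn't divide appreciably in three days in a full, healthy host, as last month's controls showed. Contaminated PBS is the runner-up, especially if the used needle went into that tube.

Check your existing files first. Carryover should give the most division in the draining popliteal node, with little in distant nodes or spleen on day three, and it may fade with injection order. Similar division everywhere would suggest that the donors were activated before transfer, so check any saved input sample for CD69 and CD44. Also confirm that the dim events are live, congenically marked CD4 cells in discrete peaks, since host cells in the gate can mimic division.

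Some of the data are usable. The ovalbumin mice were injected first and got the intended dose, so their division profiles and phenotypes stand as descriptive results, as do comparisons among them. The PBS mice are best treated as having had an unknown low dose, so don't use them for background subtraction or fold changes, or substitute last month's controls. Record what happened, call this a pilot, and repeat it for any figure that needs a true negative.

Next time, use fresh PBS and a dedicated control syringe, and inject the controls first. Disposable insulin syringes work well for 20 to 30 microlitres. Keep that Hamilton for antigen only. To settle the cause, add two or three mice that get OT-II cells but no footpad injection, and two that get the old PBS from a new syringe. If only the old PBS drives division, the tube was contaminated. If every control stays undivided, the syringe was almost certainly responsible, and if the uninjected mice show division, look at the donor preparation.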